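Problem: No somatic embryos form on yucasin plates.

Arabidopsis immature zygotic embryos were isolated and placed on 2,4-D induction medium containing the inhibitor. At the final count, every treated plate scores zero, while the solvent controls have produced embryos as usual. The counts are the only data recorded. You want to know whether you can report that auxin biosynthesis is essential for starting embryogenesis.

Possible cause: The explants died. Going straight from dissection onto yucasin can be lethal to the whole batch, which mimics a complete developmental block even when controls flourish.

Remedy: Inspect any remaining plates for growth or for bleached, arrested tissue. Unless you can establish survival, report the outcome as inconclusive. Start again, allowing one day on induction medium alone before moving explants to yucasin or solvent, and track viability alongside yield. Only one laboratory's observation supports this cause, so include both start times if you want to verify it.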